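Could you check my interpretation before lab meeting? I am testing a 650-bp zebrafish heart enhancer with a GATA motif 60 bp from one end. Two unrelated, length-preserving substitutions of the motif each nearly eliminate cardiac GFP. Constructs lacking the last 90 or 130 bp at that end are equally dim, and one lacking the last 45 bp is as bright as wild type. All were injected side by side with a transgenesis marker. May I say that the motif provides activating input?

Yes. Substitutions can overstate a site's necessity when local damage disables an enhancer that would work with that region removed. Your two truncations past the motif also lose activity, so the remainder cannot manage alone, and there is no disagreement to investigate with inversions. The active shorter truncation further narrows down the needed sequence.

Present expressing embryos out of all transgenic embryos, with cardiac pattern and strength, and say that the results support activating input through the motif in this reporter. Show the substitutions alongside the truncations, which also remove neighboring bases.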